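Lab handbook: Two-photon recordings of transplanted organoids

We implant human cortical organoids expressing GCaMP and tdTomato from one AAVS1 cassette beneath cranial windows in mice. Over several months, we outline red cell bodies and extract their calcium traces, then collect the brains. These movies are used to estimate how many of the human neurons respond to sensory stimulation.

1. Stain for human nuclear antigen, NeuN and DCX, because differentiating neurons can silence even AAVS1 reporters and vanish from the movies.

2. Mark human neurons with reporter channels hidden, so brightness cannot influence selection.

3. Calculate each animal's detectable fraction from native fluorescence matched to live images, since antibodies exaggerate visibility.

4. Compare visibility in mature and immature cells, because evidence for preferential loss is slight.

5. Report responses for reporter-positive neurons alongside that fraction, since missing mature neurons could make the graft seem less integrated than it is.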